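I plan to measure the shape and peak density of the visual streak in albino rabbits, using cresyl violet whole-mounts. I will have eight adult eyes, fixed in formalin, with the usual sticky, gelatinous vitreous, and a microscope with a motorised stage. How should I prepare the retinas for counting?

Best answer: Pigment obscuring the cells is the usual fear, but albinos spare you that.

Think instead about dye having to soak through a coating. Whatever a reagent cannot reach drops out of the result, while the remainder looks fine. Protein clumped on beads can give cleanly digested fragments yet fewer identifications, possibly because the enzyme never gets inside. Your gel could similarly shelter neurons and flatten the streak.

In fish with thick vitreous, remnants can persist along the central meridian and leave cells pale. That probably explains broken streaks with peaks two or three times too low, despite normal peripheral counts. I can only suspect this in rabbits, so check. Lift off the vitreous without scraping, note any remnants, and stain two retinas first. Compare the streak with the periphery. Sparse, dark cells are believable, but faint patches are missing data. If they touch the streak, clean a spare more thoroughly, and map only evenly stained retinas.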